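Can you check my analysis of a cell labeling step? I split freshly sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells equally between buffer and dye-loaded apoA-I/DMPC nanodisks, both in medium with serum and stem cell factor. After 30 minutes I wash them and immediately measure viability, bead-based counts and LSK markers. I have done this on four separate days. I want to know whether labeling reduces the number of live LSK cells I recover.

Only 30 minutes pass between adding disks and counting, which is too short for extra cell divisions to affect recovery. Your buffer comparison is suitable.

Over days of culture, matters would differ. The disks themselves can then raise total and absolute LSK counts, without cargo or detectable β-catenin stabilization, although HDL suppresses progenitors in some mouse models. An experiment of that length needs empty disks to separate carrier from cargo. Here growth cannot mask a loss, and you are asking about the labeling step as a whole.

Calculate live LSK recovery for each tube by multiplying its bead-derived viable count by the LSK fraction of viable cells. Check that dye spillover has not shifted your gates. Divide labeled by buffer for each day, and summarize the four log ratios with a mean and confidence interval, converted back to ratios. Show viable totals as well. If the interval excludes a loss large enough to matter for your work, immediate recovery is acceptable.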